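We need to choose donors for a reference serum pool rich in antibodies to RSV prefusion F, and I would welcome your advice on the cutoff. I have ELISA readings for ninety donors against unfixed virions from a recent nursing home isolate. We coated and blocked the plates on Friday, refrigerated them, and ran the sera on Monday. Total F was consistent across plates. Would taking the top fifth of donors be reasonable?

Retest before choosing, using plates coated at 20 °C for an hour or two and run immediately. Many clinical isolates are less stable in the refrigerator, and your weekend hold may have removed much of the prefusion F signal while sparing total F. Your ranking could then favor donors whose antibodies bind postfusion F. The effect is unconfirmed on plates and varies by isolate, so compare AM22 and palivizumab binding on fresh and weekend-stored wells. Trust the original ranking only if prefusion signal, relative to total F, survives the whole weekend.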